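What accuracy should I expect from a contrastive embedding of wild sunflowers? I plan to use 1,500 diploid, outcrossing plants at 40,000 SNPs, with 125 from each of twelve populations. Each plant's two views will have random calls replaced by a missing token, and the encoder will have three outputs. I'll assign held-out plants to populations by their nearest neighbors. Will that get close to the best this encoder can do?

Best answer: Uneven sampling is the usual complaint about structure plots, but your equal population sizes dispose of that.

I'd look instead at the fact that your corruption is always visible as corruption. Whatever escapes it is perfectly reliable, which probably lets a model match views by memorizing individuals and neglect what groups have in common. Your token marks the damage, and each plant's remaining calls identify it, so I suspect held-out accuracy will fall short and the populations will seem less separable than they are.

In dog breeds, masking alone means roughly quadruple the error of allele flipping, and masking harder doesn't rescue it. That evidence is narrow, so I can't give you a number for sunflowers.

I would train chiefly on unflagged flips and keep the token as an add-on. Send 0 or 2 to 1, and 1 to 0 or 2 evenly, at a per-view rate drawn uniformly up to 0.99, unnatural as that sounds. Mask afterward. To settle it for your plants, cross maxima of 0, 0.5 and 0.99 for both operations over several seeds, score by three nearest training neighbors, and regard one-point gaps as unresolved.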